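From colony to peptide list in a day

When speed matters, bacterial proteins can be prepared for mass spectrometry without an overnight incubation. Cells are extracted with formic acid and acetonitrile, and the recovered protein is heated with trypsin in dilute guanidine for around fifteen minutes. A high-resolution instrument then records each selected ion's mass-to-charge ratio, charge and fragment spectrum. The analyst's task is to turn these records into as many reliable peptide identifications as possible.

A search engine can identify only the candidates it generates. With the missed-cleavage limit at two, a peptide spanning four uncut sites is never a candidate. This hardly matters after thorough digestion, but after a rapid preparation such long products can dominate. The output still looks normal, since every peptide in it obeys the limit.

Begin with evidence that the search has not filtered. Convert each fragmented precursor, including those without a match, to neutral mass using M = z × (m/z − 1.0073), where z is its charge, and draw a histogram. Well-digested samples have only a small tail above 3,000 Da. In rapid digests, half or so may lie there. Charge alone is a weaker guide, as even a poor digest can average about 3+.

For these samples, start by allowing five missed cleavages. Raise the mass ceiling to about 6,000 Da, and make sure the length and charge settings admit the ions you observed. Beginners often resist this because a larger search space produces more chance matches. Here the recovery of real sequences far outweighs that penalty: expect around two and a half times as many peptides at the same false discovery rate. A cautious move to three still leaves roughly a third unfound.

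Next, tune the setting. Search a few typical files at two, three, four and five, always at 1% false discovery rate and with otherwise identical parameters. Keep going if the count is still increasing. Choose the smallest limit near the plateau for all similarly prepared samples.

Finally, examine what you gained. The new peptides should contain the extra uncut sites and stand well clear of decoy scores. View some isotope envelopes, because software assigns charge less reliably to large ions.

These expectations come from a narrow range of Gram-negative samples, so trust your own tuning, and do not expect proteins to multiply as peptides do. A big gain also means the digestion deserves improvement. Once digests are thorough and precursors mostly small, two missed cleavages usually suffice.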